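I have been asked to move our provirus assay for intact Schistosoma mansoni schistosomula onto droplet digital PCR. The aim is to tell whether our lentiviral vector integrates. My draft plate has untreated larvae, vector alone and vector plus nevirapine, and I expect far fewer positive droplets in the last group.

I should rethink that expectation. Nevirapine leaves the provirus PCR signal undiminished in these larvae, although sequencing finds integration without the drug. Droplets count the same DNA, so equal counts would not tell me that transduction had failed.

I need DNase-treated vector, with half heated for two hours at 65°C, and the heated half should read near background. I also need junction reads showing the vector's terminal CA directly against worm DNA, since that marks integrase activity. I'll give the nevirapine wells to heated vector and reserve DNA for sequencing.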